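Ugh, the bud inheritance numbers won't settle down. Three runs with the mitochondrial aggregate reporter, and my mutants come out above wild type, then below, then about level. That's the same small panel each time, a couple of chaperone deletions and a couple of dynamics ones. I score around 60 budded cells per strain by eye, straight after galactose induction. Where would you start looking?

I'd start with the counting, because your flips could easily be noise. With 60 cells and about half the buds positive, each strain has a 95% interval of roughly ±13 percentage points, and a difference between two strains about ±18. If the mutants all move together, suspect the wild-type value they are being compared with.

In order of likelihood, I'd address these:

1. There are too few cells, scored subjectively. Take z-stacks, code the filenames and score about 200 budded cells per strain in each of three independent runs, using a fixed rule for what counts as a focus.
2. The reporter is still being made. Straight after induction, buds can form their own aggregates, so you are mixing formation with inheritance. Add 2% glucose, chase for about 90 to 120 minutes, and score buds that emerged during the chase.
3. Bud sizes differ between samples. Larger buds have had longer to receive aggregates, so use one window, say one third to two thirds of the mother's diameter, and require an aggregate somewhere in the pair.
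4. Induction varies. Pregrow overnight in 2% raffinose, keep cultures in log phase, and stagger the galactose additions so every strain gets the same time.
5. Some cultures contain many petites, which import matrix proteins poorly and often induce badly. Check on glycerol plates, especially if you have fusion mutants such as fzo1Δ, which lose mtDNA and need a rho0 control.

The quickest test is to run three wild-type cultures under coded names. If they scatter as much as your mutants did, the flips need no biological explanation. If you saved images, rescore them blind too: changed calls implicate scoring, while runs that differ in brightness or bud size implicate the cultures.

If it still wanders, film 30 to 50 divisions per strain and count actual transfers into buds. Should the tighter assay put everything level with wild type, any effect is probably small. One exception is dnm1Δ, if it's in your panel: its mitochondrial nets can hold matrix aggregates in the mother and mask a retention defect, so check the tubular dnm1Δ fzo1Δ double before ruling out fission.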